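# A Western blot band that two antibodies agree on can still be the wrong band

When identifying an endogenous protein on a Western blot, you usually pick the strong band that several antibodies detect near a tagged recombinant standard. That band can be the wrong one. With Bcnt/Cfdp1, two antibodies show a signal around 50 kDa, near the His-tagged standard, while a third detects mainly a lower doublet. In mouse knockdown cells, it is a band around 45 kDa that weakens with all three, and also with an antibody against the opposite end of the protein. The evidence is unquantified blots and a single knockdown line.

The likely reason for the upper signal is cross-reaction, though whether both antibodies bind the same off-target isn't established.

The standard's position also needs care. An acidic FLAG tag slows this protein more than the added mass predicts. Whether a His tag contributes to the misleading match isn't established. A tagged standard is still right for showing that an antibody can recognize your protein. To judge position, run untagged recombinant protein beside your lysate.

This pattern is known for one acidic, phosphorylated, largely disordered protein in mammalian samples. Whether it extends to other targets isn't established, but the following checks apply whatever causes the extra bands.

Start by blotting equal loads of control and knockdown lysate. Include antibodies against unrelated regions, which may mean raising a new one. Verify the depletion at the RNA level, because a line catalogued as a knockout can still make full-length transcript. A partial knockdown can be enough, but it can also alter many other transcripts, including housekeeping ones. Judge every candidate band separately, including faint ones. The test is working when the same band weakens with every antibody while total protein staining stays even.

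If an antibody's immunogen sequence differs between species, check its specificity with an extract from a divergent species. Probe that extract with an antibody against a conserved region too, to confirm that the target is present. You may need to enrich it first, for example on Phos-tag agarose for a phosphoprotein. The control is working when the conserved-region antibody detects the candidate in both species, while the species-specific antibody detects it only in the matching one. An antibody can pass for that band while still showing unrelated bands elsewhere.

Pursue the band that weakens with antibodies against unrelated regions. If your favored band stays unchanged while that one falls, treat your favored band as probably off-target. If none falls, leave the identity open.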